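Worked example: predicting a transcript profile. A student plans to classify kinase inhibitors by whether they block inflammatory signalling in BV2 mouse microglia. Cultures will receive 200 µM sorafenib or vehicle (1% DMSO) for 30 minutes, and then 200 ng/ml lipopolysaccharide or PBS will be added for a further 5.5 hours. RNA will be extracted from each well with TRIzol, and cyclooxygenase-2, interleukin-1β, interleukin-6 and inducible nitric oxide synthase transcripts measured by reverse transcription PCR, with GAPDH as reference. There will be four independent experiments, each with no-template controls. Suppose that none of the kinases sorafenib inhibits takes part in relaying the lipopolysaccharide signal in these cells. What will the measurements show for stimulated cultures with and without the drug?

If sorafenib acted only on kinases irrelevant to this pathway, you would expect equal induction of all four transcripts with and without it. That prediction needs the cells to remain able to transcribe for six hours, so follow the dose into the well first.

Sorafenib commonly becomes cytotoxic in the low tens of micromolar, and it disrupts mitochondrial respiration and protein synthesis independently of lipopolysaccharide signalling. At 200 µM you are roughly tenfold above that range. Some will bind any serum present and some will probably precipitate, but that is unlikely to rescue the cells, because the medium remains around saturation. The 1% DMSO is a much smaller stress and is matched in the controls.

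The treated cells will probably be losing ATP when lipopolysaccharide arrives, and many will round up, detach or lyse over the following hours. They will make little new inflammatory RNA, their existing RNA will degrade, and detached material will be discarded with the medium before TRIzol is added. GAPDH cannot correct for this. It can adjust for fewer healthy cells, but leftover GAPDH message from poisoned cells makes failed induction look like specific inhibition. With more extensive death, GAPDH also collapses and the ratios become meaningless. The no-template controls will be clean either way.

Expect strong induction of cyclooxygenase-2, interleukin-1β, interleukin-6 and inducible nitric oxide synthase with lipopolysaccharide plus vehicle. With sorafenib, expect all four to be much lower or undetectable, probably alongside poor RNA yield and weaker GAPDH. The student could therefore misclassify a toxic treatment as a signalling blocker. Titrate from roughly 0.1 to 10 µM, measure viability at six hours with and without lipopolysaccharide, and interpret only doses that preserve viability, RNA yield and raw GAPDH signal.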